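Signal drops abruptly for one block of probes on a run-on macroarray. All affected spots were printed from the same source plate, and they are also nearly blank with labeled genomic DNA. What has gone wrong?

Those spots almost certainly carry little or no hybridizable DNA because of a problem with that source plate or its printing. Genomic DNA should light up every probe regardless of transcription, so your run-on reaction is not at fault.

There are three causes worth considering, likeliest first:

- The plate held too little DNA, because its PCRs failed or the products were lost during cleanup. Reamplify from the original templates and check the yield before printing.
- The DNA was present but did not transfer, because the wells were low or dried out, or the plate was misseated or skipped. Restore the volume, allow the DNA to redissolve, spin the plate and reprint.
- The DNA was printed but bound or hybridized poorly, because that plate had the wrong spotting buffer or missed a denaturation step. Prepare it again alongside a plate that worked.

The quickest test is to run 2 to 5 µl from about a dozen affected wells on an agarose gel beside samples from a good plate, checking the well volumes as you go. Absent or faint bands point to PCR or cleanup, while normal bands point to transfer or preparation. To separate those two, hand spot the suspect and good samples on nylon, process them as usual and hybridize with genomic DNA. If both light up, the printing failed.

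Also look at genomic DNA images from other membranes in the batch. If the block is present there, you can simply switch membranes. If it is blank throughout, ask for a reprint or cover the missing genes with a small supplementary filter, including 20 or so good probes to link the two scales.

For your existing data, mark the whole plate as missing rather than zero, and exclude it before normalizing. Dividing by a nearly blank genomic signal can produce huge, false transcription rates. The rest of the array should be usable if its genomic signals look normal.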